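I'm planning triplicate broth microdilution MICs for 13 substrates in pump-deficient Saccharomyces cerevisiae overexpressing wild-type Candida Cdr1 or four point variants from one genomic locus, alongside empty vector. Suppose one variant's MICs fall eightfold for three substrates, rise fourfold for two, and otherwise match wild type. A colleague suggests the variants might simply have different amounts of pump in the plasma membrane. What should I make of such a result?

Let's begin with what an MIC responds to: the external concentration at which enough drug reaches its target to stop growth. That depends on entry, target sensitivity, pump number and how well each pump handles that drug. So our colleague has a fair point, since a shared locus does not guarantee equal folding or delivery to the membrane.

Now we draw what we would see if only the amount changed. Less pump should move MICs towards the empty-vector values, and more pump should raise them. The shifts could differ in size, and some might be invisible, but they should share a direction. We have three down eightfold, two up fourfold and eight unchanged. No single change in abundance readily gives that, and shifts of two and three dilutions exceed the usual one-dilution scatter.

Could something else give the same signal? A secondary mutation affecting sterols or permeability could move susceptibilities in opposite directions. It would have to arise in this particular transformant and produce large, selective effects, which is much less likely than the pump mutation doing so. An independent transformant would check that cheaply.

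We should read the result as altered substrate specificity, with the variant protecting less well against three compounds and better against two. Measuring plasma membrane Cdr1 would refine the sizes of those effects, but abundance alone does not explain the pattern. We cannot yet say that the residue contacts those drugs, because altered gating or coupling can also change specificity.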